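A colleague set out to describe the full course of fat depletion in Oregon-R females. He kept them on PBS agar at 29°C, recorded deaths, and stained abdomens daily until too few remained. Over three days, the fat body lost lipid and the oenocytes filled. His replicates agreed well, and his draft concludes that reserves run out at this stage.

The conclusion goes beyond the data. PBS agar can bring death forward by days, so his last samples may come from partway through the process. Good replication cannot expose a bias common to all vials, and smaller droplets show only that fat is being used.

The essential revision is to repeat the work on 2% agar made with the holidic diet's buffer, salts and trace metals, omitting everything else. The longest survivors may then reach about ten days. Guided by a pilot curve, he should dissect through day seven or beyond. He should look for oenocyte droplets declining and, after about day five, small droplets appearing in the neighbouring fat body.

Support for this medium is still narrow, and why it helps is unsettled. He should therefore test it beside PBS agar, water agar and a pH-matched version lacking acetic acid, which carries a few calories. Any claim of exhaustion needs triglyceride and glycogen measurements near death. For now, his curve describes only the survival of these females on PBS at 29°C.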